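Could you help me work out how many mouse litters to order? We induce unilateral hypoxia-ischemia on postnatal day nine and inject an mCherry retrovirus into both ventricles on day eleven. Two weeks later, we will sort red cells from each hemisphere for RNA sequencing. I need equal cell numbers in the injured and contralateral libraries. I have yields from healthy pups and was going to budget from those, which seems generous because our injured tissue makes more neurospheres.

Budget for a shortfall on the injured side. Neurosphere yield can rise because rare, resistant stem cells expand. Your virus mostly infects dividing progenitors, which the insult kills acutely, so it will probably find fewer targets on day eleven. The evidence comes from one rat model and one injection time, so measure the deficit in your mice.

1. Harvest a pilot group 48 hours after injection. Calculate R, the injured labeled count divided by the contralateral count. Include hypoxia-only littermates to check that the contralateral side is a fair baseline.

2. Measure R again at two weeks using your actual sorting protocol, since later death and poor recovery could lower it further.

3. Pool roughly 1/R times as many injured hemispheres as contralateral ones, using the endpoint value. If R were one half, you would need twice as many. Let that requirement set your order.

4. Record total labeled yields before equalizing the libraries. A cell type can make up more of the injured library even when each injured hemisphere supplied fewer of those cells.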